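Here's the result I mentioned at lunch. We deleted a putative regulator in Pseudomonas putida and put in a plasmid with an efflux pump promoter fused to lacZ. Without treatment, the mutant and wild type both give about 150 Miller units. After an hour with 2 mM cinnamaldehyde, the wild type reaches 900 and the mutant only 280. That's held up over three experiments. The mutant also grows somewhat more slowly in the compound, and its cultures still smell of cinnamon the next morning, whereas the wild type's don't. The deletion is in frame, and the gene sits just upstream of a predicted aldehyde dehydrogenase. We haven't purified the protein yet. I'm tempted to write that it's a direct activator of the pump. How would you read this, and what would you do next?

You can say the gene is needed for full induction, but direct activation isn't shown. My best bet is that it activates the neighboring dehydrogenase, and the lingering smell suggests the mutant clears cinnamaldehyde poorly. The pump's real inducer could then be cinnamate or a later metabolite. Alternatively, persistent aldehyde may simply impair the mutant's ability to make LacZ. Direct activation remains possible alongside either.

The most telling experiment is to express the dehydrogenase from an independent promoter in the mutant. If that restores clearance and pump induction, the regulator is dispensable at the pump. If clearance returns without induction, direct control becomes much more attractive. Include empty vector and complementation with the regulator itself, since even an in-frame deletion can remove part of a neighbor's promoter.

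While those are being built, try 0.5 to 2 mM cinnamate in both strains. Equal induction would favor the metabolite explanation. Also test 0.1 to 1 mM cinnamaldehyde, with an unrelated inducible reporter as a control, because recovery at gentler doses would point to toxicity. Measure dehydrogenase and native pump transcripts at 15 minutes, and follow aldehyde loss by HPLC, including a cell-free flask for evaporation.

Purify the protein if the direct model survives. Gel shifts on both promoters, with and without inducer, followed by mutation of the binding site in your reporter, would justify the claim.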